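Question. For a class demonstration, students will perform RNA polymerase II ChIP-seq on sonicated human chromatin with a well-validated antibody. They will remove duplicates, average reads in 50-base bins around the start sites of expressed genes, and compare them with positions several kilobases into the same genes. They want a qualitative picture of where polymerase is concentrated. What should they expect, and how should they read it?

Model answer. The two classes of position differ in chromatin structure, which can affect read counts independently of the protein. This produces a false conclusion when extra starting DNA accounts for the whole peak. At intronic CTCF sites, for example, a two- to threefold polymerase bump is matched by input, probably because open chromatin is easily recovered.

These students, however, are looking at active transcription start sites. Input is elevated there too, but polymerase enrichment persists after division by input, and nascent RNA methods independently establish that polymerase accumulates there. This is the standard positive case, and the students need neither an exact fold enrichment nor proof of antibody specificity.

They should expect a strong peak near the start site, with lower signal inside the gene. They can plot the average as planned and read it as polymerase concentrated near active promoters.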